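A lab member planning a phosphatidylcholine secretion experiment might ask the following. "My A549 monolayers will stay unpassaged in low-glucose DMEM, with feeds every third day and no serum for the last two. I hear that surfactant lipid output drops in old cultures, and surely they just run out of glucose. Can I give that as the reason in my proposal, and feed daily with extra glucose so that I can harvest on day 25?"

1. State the decline as fact, because it is established in these conditions. Secretion per unit protein falls from a high point around day 7. By day 25, phosphatidylglycerol synthesis is almost absent and cell death is widespread, despite a mature appearance.
2. Do not state that starvation causes it. Write that it may contribute, because the explanation is unproven and crowding could also account for the loss.
3. Do not count on extra feeding as a cure. If day 25 is essential, first compare it, with and without daily feeds and added glucose, against days 4, 7 and 10. Measure secreted lipid phosphate per milligram of protein, and test phosphatidylglycerol synthesis separately if you need it.
4. Include annexin V and propidium iodide staining of unlabelled wells, since lipid escaping from dying cells could imitate a rescue.
5. Write the proposal around the established peak, which needs no rescue. Add 0.5 µCi/mL carbon-14 acetate in serum-free medium on day 5, and harvest on day 7.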